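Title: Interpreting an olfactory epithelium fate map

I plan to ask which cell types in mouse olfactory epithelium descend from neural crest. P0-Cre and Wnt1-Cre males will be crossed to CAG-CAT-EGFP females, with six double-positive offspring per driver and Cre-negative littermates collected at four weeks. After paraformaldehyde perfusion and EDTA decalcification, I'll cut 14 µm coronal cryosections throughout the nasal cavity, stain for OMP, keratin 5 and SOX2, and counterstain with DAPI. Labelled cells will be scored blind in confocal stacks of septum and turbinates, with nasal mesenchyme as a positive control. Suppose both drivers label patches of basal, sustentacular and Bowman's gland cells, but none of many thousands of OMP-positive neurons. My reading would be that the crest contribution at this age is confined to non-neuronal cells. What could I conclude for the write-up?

A cell appears green in this cross only if Cre has removed the CAT cassette and the transgene is still expressed in that cell at collection. An unlabelled neuron could therefore lack a history of Cre expression, or it could carry a recombined reporter that it expresses poorly.

Sparse sampling is an unlikely explanation, given thousands of neurons from throughout the cavity. General loss of fluorescence during fixation or decalcification is also unlikely, because neighbouring epithelial cells remain labelled. Cre-negative littermates address autofluorescence, and confocal stacks with markers should separate the closely packed cell types.

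Reporter competence is harder to dismiss. CAG-driven transgenes are not reliably ubiquitous, and their expression can vary with insertion site and differentiation state. Nasal mesenchyme shows that this reporter works in mesenchyme, but says nothing about mature olfactory neurons, where results with it are mixed across laboratories. Both drivers share the reporter, so they would share any blind spot. The labelled basal cells sharpen the concern, because the basal compartment supplies new neurons. Horizontal basal cells are largely quiescent in uninjured tissue, so a true absence is possible, but patches spanning basal, sustentacular and gland cells could equally be multipotent clones whose neurons have switched the reporter off.

The positive result has a narrower limitation. Either driver can act outside the crest, so their agreement supports crest origin without proving it.

The write-up can confidently report that both drivers label non-neuronal cells, consistent with a crest contribution, and that no EGFP was detected in OMP-positive neurons at four weeks. Calling the contribution confined to non-neuronal cells carries a real risk of mistaking reporter silence for ancestry, although these data cannot show whether silencing occurs. One control is needed before making that claim: recombine the same reporter line in the germline and examine identically processed four-week tissue. Near-uniform neuronal EGFP would support the restricted reading for the lineages these drivers mark, whereas absent or patchy expression would leave the origin of the neurons unresolved.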